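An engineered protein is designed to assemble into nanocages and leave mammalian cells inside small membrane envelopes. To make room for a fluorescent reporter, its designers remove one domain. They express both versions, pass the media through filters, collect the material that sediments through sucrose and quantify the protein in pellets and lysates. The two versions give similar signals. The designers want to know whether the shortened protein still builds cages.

Write the pellet signal as P = C + U, where C comes from cages and U from other sedimenting forms, such as aggregates on shed membrane. Dividing by the lysate signal L corrects for expression, giving relative release:

R = 100 × (P/L for the deletion) / (P/L for the parent).

R depends only on the sum C + U. It can therefore equal 100 when the deletion's C is zero. Filtration does not remove small vesicles, and protease protection cannot separate the terms, because membrane may enclose either form.

Showing that C exceeds zero thus requires observing structure. Express parent, deletion and empty vector in independent transfections, fix cells at harvest, and examine thin sections by electron microscopy. Image the pellets too, using cryo-electron microscopy if sections cannot resolve the parent's cages. Recognizable mutant cages justify calling the domain dispensable. Only aberrant material means it is needed here, possibly just for folding. Without images, R measures pelletable release alone.

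Evidence that U can dominate is slim and comes from Gag, so these images must establish whether it does for nanocages.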